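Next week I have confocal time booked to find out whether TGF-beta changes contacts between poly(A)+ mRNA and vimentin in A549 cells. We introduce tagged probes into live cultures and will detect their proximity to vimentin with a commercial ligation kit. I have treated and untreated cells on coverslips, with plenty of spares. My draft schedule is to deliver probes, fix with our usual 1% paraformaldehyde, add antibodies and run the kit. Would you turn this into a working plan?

Make methanol and acetone your starting fixation. Allow 15 minutes in growth medium after delivery, then apply methanol for 10 minutes and acetone for 2. Standard practice is pure solvent at −20 °C, finishing with three PBS washes.

Paraformaldehye seems safer for RNA, but your probes will already be hybridized, and their signal should withstand the solvents. Vimentin detection is what needs attention. Your usual fixative can yield fewer ligation spots, even in microtubule-stabilizing buffer, without visibly changing ordinary staining.

Spend your spares confirming this with the kit itself, as the benefit has not been broadly verified. Titrate antibodies from two- to twentyfold beyond your staining dilution, then score about 30 cells per fixative in each of two runs. Express spots relative to probe volume from whole-cell stacks. Under both fixatives, untagged probes and cells given 6 mM acrylamide for 4 hours should be almost blank.

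Whichever gives more specific spots without sacrificing probe volume or filament architecture should then be used for both the TGF-beta and untreated groups.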